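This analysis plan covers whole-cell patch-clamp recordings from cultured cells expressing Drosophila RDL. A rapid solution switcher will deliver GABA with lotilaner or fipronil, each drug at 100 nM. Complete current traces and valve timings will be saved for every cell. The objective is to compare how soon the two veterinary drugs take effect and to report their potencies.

The primary outcome will be the first peak in drug, analyzed for change in either direction. We will not impose a decay starting from 100%, because an allosteric antagonist can initially potentiate. Such a fit would misreport enhancement as a delay in binding.

**Eligible recordings.** A GABA concentration-response curve will set the test concentration at about EC10 or below, limiting desensitization and allowing increases to show. Cells must have no previous drug exposure, so each will come from a new coverslip. Five 30-second GABA pulses at one-minute intervals must give a stable baseline. Two to five simultaneous applications of drug and GABA will follow with identical timing.

**Calculation.** For peak and end-of-pulse current separately, we will calculate 100 × test current / matching current in the fifth control pulse. Results will be summarized across cells by pulse number. Successive pulses will never be pooled, since enhancement and inhibition could cancel.

**Expectations.** With GABA around 1 μM, our working prediction for lotilaner is a first peak near 130% that sags but ends slightly above control, followed by peaks holding near 70%. This rests on limited oocyte evidence, and the primary outcome will show whether it carries over to our cells.

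**Controls.** Fipronil, the reference open-channel blocker, should reduce current within the first application. Lotilaner's inactive enantiomer, checked for chiral purity, should remain within about 10% of baseline. If either fails, we will examine delivery and compound stocks before interpreting onset.

**Potency.** IC50 values will come from separate cells preincubated for about 75 seconds per concentration and tested near the GABA EC50. We expect no overshoot there and will not use those curves to predict early responses.

**Interpretation.** An initial increase would establish neither a binding mechanism nor an effect in treated parasites.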